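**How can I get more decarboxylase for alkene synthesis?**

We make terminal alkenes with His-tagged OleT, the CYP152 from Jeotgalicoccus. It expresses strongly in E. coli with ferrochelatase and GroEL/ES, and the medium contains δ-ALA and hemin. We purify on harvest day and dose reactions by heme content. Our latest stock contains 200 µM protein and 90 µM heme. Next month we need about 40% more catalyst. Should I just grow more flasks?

**Best answer:** You may already be growing enough. Your stock is only 45% occupied, and extra flasks would give you the same mixture of loaded and empty protein. Culture supplements often fail to keep up with strong expression, but much of the soluble apoprotein will accept heme once the cells are broken.

Clear the lysate, precipitate nucleic acids with 0.1% (v/v) polyethylenimine, and spin again. Assay the supernatant, then **add 0.02 mg hemin per mg total protein and wait 16 hours before the nickel column**. A lysate holding 1,500 mg protein takes 30 mg. I would mix it gently in the dark at 4 °C, as a matter of general practice. Spin out the precipitate and continue with Ni-NTA and desalting, which also remove surplus hemin.

Expect roughly 75% occupancy and half again as much holoenzyme, which could cover your needs. Evidence across CYP152s is thin, so leave one portion untreated and compare occupancy and total alkene production. Check turnover per heme too, because stray hemin would inflate the number you dose by.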